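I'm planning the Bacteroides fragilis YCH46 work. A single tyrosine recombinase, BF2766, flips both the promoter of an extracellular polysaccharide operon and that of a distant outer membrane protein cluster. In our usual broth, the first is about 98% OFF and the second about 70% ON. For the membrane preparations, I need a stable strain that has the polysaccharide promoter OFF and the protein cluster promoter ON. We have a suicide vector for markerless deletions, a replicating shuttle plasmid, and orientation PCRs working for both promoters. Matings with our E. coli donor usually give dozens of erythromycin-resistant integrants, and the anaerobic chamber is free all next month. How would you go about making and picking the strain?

Since BF2766 flips both promoters, deleting it should freeze each in whatever orientation it has when the enzyme disappears. The question is how often that will be the pair you want. If they switch independently, about 69% of cells are polysaccharide OFF and protein cluster ON. A shared recombinase could couple them, but with only 2% polysaccharide ON, even the worst coupling leaves 68%.

Those percentages count DNA orientations in broth, and mating and plating could shift them. Still, it would take a drastic shift to make your majority state hard to find. That state is also unlikely to be very costly, given how well it persists. I see no need to express the recombinase from the shuttle plasmid to reshuffle the promoters, which would only leave you a plasmid to cure.

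What matters more is when you pick. Erythromycin resistance tells you the vector is present, but an integrant normally retains intact BF2766 and keeps switching. After the second crossover, erythromycin sensitivity won't distinguish a deletion from a return to wild type. Nor will the polysaccharide PCR, because a wild-type colony that is 98% OFF can easily look locked.

Leftover enzyme could also flip a promoter for a few divisions after the gene is lost, giving a mixed colony. Restreaking should resolve that. Another recombinase might act weakly on these sites, but nothing you describe suggests it, and it would show up as a returning minority orientation.

I would make an in-frame markerless deletion in the wild type, leaving any nearby inverted repeats intact. Resolve several independent integrants, identify about ten deletion clones by PCR across BF2766, and restreak them. Then run both orientation PCRs and freeze a clone showing only polysaccharide OFF and protein cluster ON. As the one extra check, repeat those PCRs after passaging to the scale of a membrane preparation, with wild-type DNA alongside to show that the minority orientations are detectable. I expect roughly two thirds of the deletions to be right, and I am confident you will find one, probably within your month.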